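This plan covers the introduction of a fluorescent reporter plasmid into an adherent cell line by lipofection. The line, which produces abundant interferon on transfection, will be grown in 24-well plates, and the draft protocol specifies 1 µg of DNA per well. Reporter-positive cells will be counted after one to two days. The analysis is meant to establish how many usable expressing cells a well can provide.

The line's strong interferon response is the important detail, because it suggests that the drafted dose may reduce the number of expressing cells. This is known to occur in PC-3 cells given EF1α-GFP with Lipofectamine LTX, where tenfold less plasmid at constant lipid raises positivity from around 40% to around 70%. For another line, reagent or construct, a low dose is the favoured candidate and should be confirmed. Analysing 1 µg alone could mistake a poor choice of dose for a limit of the cells.

DNA amount will therefore be a factor with three levels, 1, 0.25 and 0.1 µg per well, all on a single plate. Lipid will stay at its full volume throughout. Total DNA will not be equalised with filler, which would restore the original load and ratio and might conceal a benefit.

For each well, we will report the positive percentage, fluorescence intensity and live cell count. Usable yield will be the live count multiplied by the fraction above a brightness threshold chosen beforehand. The dose with the highest usable yield will become the working protocol.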